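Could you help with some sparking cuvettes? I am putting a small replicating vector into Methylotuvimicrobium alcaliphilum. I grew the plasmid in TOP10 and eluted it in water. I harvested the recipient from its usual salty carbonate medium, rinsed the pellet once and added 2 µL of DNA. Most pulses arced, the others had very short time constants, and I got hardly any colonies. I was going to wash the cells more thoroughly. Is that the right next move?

Yes, improve the washing. Poor yields in this species call for new DNA when the plasmid comes from E. coli lacking Dcm methylation, or both Dam and Dcm. Yours came from TOP10, which supplies both, so keep it. Arcing and short time constants point to salt carried over from the medium.

Wash the cells gently two or three times in cold, low-conductivity wash solution, removing all the supernatant each time. Load the sample without bubbles and dry the outside of the cuvette. Pulse an aliquot without DNA first, and check that its time constant approaches that of the wash solution alone. Plate some without antibiotic to make sure the cells tolerate the extra handling.

Once the pulses are clean, run your vector beside a no-DNA control and a known replicating plasmid, also from TOP10. Try overnight antibiotic-free recovery to begin with. Calculate colonies / (micrograms of DNA × fraction plated) over about three runs, and verify several colonies by PCR.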